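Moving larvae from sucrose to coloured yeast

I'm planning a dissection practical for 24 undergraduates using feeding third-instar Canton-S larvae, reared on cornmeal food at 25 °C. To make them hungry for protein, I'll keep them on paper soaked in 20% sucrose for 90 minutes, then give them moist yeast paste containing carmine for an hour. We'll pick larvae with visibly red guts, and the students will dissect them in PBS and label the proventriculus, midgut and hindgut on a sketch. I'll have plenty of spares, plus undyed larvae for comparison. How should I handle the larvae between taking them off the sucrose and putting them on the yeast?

It mostly depends on what the sucrose has done to the larvae and how much travels with them. A 20% solution is roughly 0.6 molar, more concentrated than their haemolymph, so it could draw out a little water. But third instars have a fairly watertight cuticle, ninety minutes is short, and they are going straight onto moist food. They won't need a recovery period, and a soak would only cover their spiracles.

They will also come off the paper sticky, and if your yeast is live it will ferment that sugar to carbon dioxide and ethanol. In a sealed tube with plenty of syrup, that might make them sluggish. The film on a batch of larvae, in an ordinary dish with a loose lid, is far too little. Nor will it noticeably dilute the carmine or put them off the yeast, so washing buys you very little.

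Sucrose is food too, so could they arrive too full to eat? Feeding third instars eat almost continuously, and sugar does nothing to meet their need for protein. An hour should colour most of them well. Any that have started wandering will stay pale, but you are choosing red guts from a surplus, which takes care of those.

As for the carmine, it coats the outside of the animal as well as filling the gut. It is largely particulate, though, so the coating comes away in the PBS and what was swallowed stays in the lumen. Some hindguts may be paler than the midguts, but students can find that boundary from where the Malpighian tubules join, and the proventriculus is recognisable by its bulb shape regardless of colour.

So just lift them off the paper with a soft, damp paintbrush and put them directly on the yeast paste, then start your hour. I'm very confident that this will give you enough well-coloured larvae for all 24 students.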